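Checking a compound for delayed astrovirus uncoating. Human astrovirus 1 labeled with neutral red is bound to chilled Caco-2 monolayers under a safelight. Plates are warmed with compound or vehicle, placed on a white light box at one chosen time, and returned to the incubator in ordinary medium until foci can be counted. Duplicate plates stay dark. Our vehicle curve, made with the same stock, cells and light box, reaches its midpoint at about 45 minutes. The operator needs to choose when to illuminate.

Stretching the warming to two hours could hide a delay, because both groups might be near their plateau. Such long intervals can be needed when neutralizing antibody stops the assay, since antibody escape can lag behind genome release. Here light stops it, exactly as in the existing curve.

1. Illuminate at 45 minutes, because that midpoint already matches this procedure.
2. Divide each illuminated count by its own dark control, to allow for differences in overall infection.
3. Read a fraction below vehicle as delayed genome release, because unreleased genomes remain light-sensitive.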